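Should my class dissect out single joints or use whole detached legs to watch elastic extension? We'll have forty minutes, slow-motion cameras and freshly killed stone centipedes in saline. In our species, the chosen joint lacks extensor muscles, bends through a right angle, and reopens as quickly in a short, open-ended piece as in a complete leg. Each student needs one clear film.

You can dismiss lingering muscle twitches as the source of extension, since no muscle opens this joint.

The subtler issue is assuming that a disconnected system is inactive, when what remains may produce the very signal you want. Certain reporter mice show this pattern: for unknown reasons, some blood vessels glow without the enzyme meant to switch their fluorescence on. In millipedes, a severed leg probably holds enough fluid to straighten hydraulically, imitating a spring.

For that to fool your class, the rapid movement would have to depend on enclosed fluid. Your joint already keeps its full speed when opened at both ends, as expected of a stone centipede's elastic membrane.

Use whole legs. Have students keep them wet, bend the joint and film its release.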